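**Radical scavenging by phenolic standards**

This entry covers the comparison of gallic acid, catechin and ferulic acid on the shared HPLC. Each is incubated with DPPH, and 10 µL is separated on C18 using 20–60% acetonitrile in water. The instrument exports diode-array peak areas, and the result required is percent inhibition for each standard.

1. Keep eluents acid-free, because acid generates extra peaks.
2. **Establish the DPPH level first.** Inject 0.5, 1, 1.5, 2, 2.5 and 3 mM in methanol under assay conditions. Watery gradients reduce the radical, so plate-assay concentrations may vanish completely.
3. Plot radical area (517 nm) over the earlier DPPH-H area (330 nm) against concentration. Work on the plateau, where system losses no longer dominate, after ruling out detector saturation.
4. Treat 2.5 mM as provisional, since it derives from one system. Retest after changing column, gradient or injection volume.
5. For 2.5 mM, incubate 1 mL of 3 mM DPPH with 0.2 mL of 3 mM standard for 50 minutes. Dilute strong scavengers so that the remaining radical stays within calibration.
6. Report 100 × (control − sample)/control at 517 nm. Inspect the calibration intercept and use concentrations for absolute values, because residual loss inflates area-based results.
7. To catch artefacts, confirm that flavone and DPPH leave each other's peaks unchanged, and that a less aqueous start gives similar inhibition.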